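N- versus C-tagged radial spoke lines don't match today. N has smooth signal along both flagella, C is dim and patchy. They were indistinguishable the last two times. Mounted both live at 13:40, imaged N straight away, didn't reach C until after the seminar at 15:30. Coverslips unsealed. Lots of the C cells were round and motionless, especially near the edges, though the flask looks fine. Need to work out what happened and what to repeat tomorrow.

Most likely the C cells deteriorated on the slide. They spent 110 minutes under an unsealed coverslip, and round, motionless cells concentrated at the edges fit evaporation and rising salt. With a healthy flask and two earlier matching sessions, I have no reason to blame the tag. Today's comparison doesn't count.

Tomorrow I'll take both lines at similar mid-log density, mount each just before imaging, seal with VALAP and finish within about 15 minutes. I'll do two slides per line in the order C, N, N, C, with identical illumination and exposure, choosing central fields in transmitted light and noting mounting times. If I want confirmation, I can leave a spare N slide unsealed for 110 minutes and see whether it turns patchy too.

If fresh C matches N, that settles it. If C is still dim in healthy, moving cells, the next suspect is a change in the culture, such as loss of expression. I'd then score about 100 cells per line for signal, blot for the full-length fusion and thaw an early vial.

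When there's an interruption coming, the cells stay in the flask until I'm back.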